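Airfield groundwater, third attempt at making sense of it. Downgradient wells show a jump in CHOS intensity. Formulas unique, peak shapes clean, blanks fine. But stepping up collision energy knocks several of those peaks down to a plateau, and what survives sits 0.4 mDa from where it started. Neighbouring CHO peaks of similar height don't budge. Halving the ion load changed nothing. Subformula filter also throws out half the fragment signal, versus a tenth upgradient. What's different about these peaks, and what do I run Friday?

Those peaks probably each hide two unresolved ions, one fragile and one resistant. Ions closer than a peak width can merge into one clean peak. As the fragile one disappears, the centroid moves towards the survivor. At an airfield, I'd suspect fluorinated sulfonates from firefighting foam. They resist fragmentation, and a search without fluorine would give falsely unique formulas and reject their fragments. Your controls argue against space charge and drift.

1. Before Friday, match unfiltered precursor minus fragment masses against losses containing F, Cl and P, such as HF (20.0062), starting at ±0.2 mDa. Where matches contradict the formula and recur more often than decoy losses, reassign survivors and rejected fragments with those elements allowed. Look for series spaced by 49.9968, plus PFHxS at m/z 398.9366 and PFOS at 498.9302.
2. On Friday, repeat the energy ramp in negative mode at maximum resolution and narrowest practical isolation, reaching about 80 eV, since resistant ions may have shown no losses yet. Fragments at 98.9558, 118.9926 and 168.9894 support PFAS, whereas 79.9574 alone does not.
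3. Run C18 LC-MS/MS with methanol and 2 mM ammonium acetate to separate the components, since matches alone don't prove identity. Include upgradient and downgradient samples, a field blank and a PFAS standard mix, using polypropylene vials without PTFE liners.

If no fluorinated fragments appear, check 183.012 for alkylbenzene sulfonates, another stubborn class. If it remains ambiguous, send fresh water for EPA Method 1633, adding a total oxidisable precursor assay for compounds outside its list. Hold off reporting the increase as CHOS meanwhile.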